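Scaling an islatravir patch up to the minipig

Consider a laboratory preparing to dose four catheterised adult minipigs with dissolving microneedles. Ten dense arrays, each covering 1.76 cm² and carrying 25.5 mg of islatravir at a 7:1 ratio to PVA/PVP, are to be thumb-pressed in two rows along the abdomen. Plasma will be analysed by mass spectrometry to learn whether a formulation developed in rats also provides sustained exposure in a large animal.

Cover the arrays and leave them in place for 48 hours. Their tips consist largely of poorly soluble drug, and dissolution in living minipig skin can require two days or more. The single day that serves in rats and excised piglet skin leaves most of the drug on the patch, and systemic delivery falls short of 1%.

With the longer wear, most tips dissolve and plasma drug persists for at least five days. Absorption is variable, at approximately 5–60% of the load, so estimate it for each animal from its plasma curve against an intravenous reference.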